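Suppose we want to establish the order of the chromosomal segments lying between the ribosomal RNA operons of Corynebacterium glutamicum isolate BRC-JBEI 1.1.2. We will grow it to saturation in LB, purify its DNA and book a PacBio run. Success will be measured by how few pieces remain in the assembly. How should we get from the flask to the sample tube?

Each PacBio read comes from one piece of DNA that survived extraction and library preparation. To place a repeated operon, that piece should reach unique sequence on both sides. Breaks made during lysis thus remove the very information you want, and mechanical disruption can leave pieces under roughly 10 kb.

That points toward chemical lysis, although detergent protocols sometimes release little DNA from this species. One that succeeds with this isolate contains Zymolyase, despite the cells having no yeast β-1,3-glucan. It supports a single-scaffold assembly, with extracted fragments of perhaps 20 kb, though subreads may be far shorter.

Collect the cells from 25 ml. Add 30 units of Zymolyase 100T in 2 ml of buffer made up of 2% (w/v) SDS, 2% (v/v) each of Triton X-100 and Tween-80, 5 mM DTT, 250 mM NaCl, 2 mM EDTA and 1 mg/ml RNase A. Hold the suspension at 50°C for half an hour and at 37°C for three hours, with occasional mixing. Purify the viscous lysate with phenol:chloroform:isoamyl alcohol, precipitate with isopropanol, and submit that DNA.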